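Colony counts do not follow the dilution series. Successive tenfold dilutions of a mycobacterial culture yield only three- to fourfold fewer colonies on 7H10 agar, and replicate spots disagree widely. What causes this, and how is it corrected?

The likeliest cause is clumping. Mycobacteria grow in aggregates that each form one colony. These break up during successive dilutions, releasing extra colony-forming units and flattening the series, while their uneven distribution makes replicates disagree.

The causes and corrections, in order of likelihood, are:

1. The suspension is clumped. Grow to mid-log phase (OD600 0.4 to 0.8) with 0.05% Tween 80 or tyloxapol. Vortex with 3 mm glass beads or bath sonicate in sealed tubes for three 15-second bursts. Dilute in PBS containing 0.05% Tween 80 and remix just before spotting. Letting clumps settle is useful for preparing an inoculum, but underestimates counts in experimental samples.
2. Cells are carried over on tips. Hydrophobic bacilli stick to plastic and shed into later dilutions. Transfer 100 µL into 900 µL, discard the tip, and mix ten times with a fresh one. If tips are currently reused, correct this first.
3. Crowded spots are undercounted. Merged colonies lower the counts at the concentrated end. Count spots with roughly 5 to 50 colonies early, under magnification, and recheck later for slow growers.
4. Antibiotic is carried over, if the culture was treated. This suppresses growth in the least diluted spots. Wash the cells first or use agar containing 0.4% activated charcoal.

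To distinguish these quickly, examine an acid-fast smear for clumps and check where the series fails. Flattening only at the concentrated end suggests crowding or drug carryover, whereas colonies persisting far down the series suggest tip carryover. Then plate one culture with and without dispersal, using three independent dilution series each and 10 µL spots on well-dried agar.

Adjacent countable dilutions should give calculated CFU/mL within about twofold. Some scatter is unavoidable, since spots averaging 10 colonies will range from about 4 to 17 by chance. If disagreement persists, spread 100 µL on whole plates and count those with 30 to 300 colonies.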